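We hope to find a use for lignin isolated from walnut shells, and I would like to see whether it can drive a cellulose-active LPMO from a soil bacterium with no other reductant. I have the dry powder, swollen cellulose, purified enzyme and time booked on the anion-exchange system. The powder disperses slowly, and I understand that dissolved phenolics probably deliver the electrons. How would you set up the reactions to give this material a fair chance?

Most people would begin by stirring the lignin and cellulose in warm buffer for a day to draw out phenolics. That can give less oxidized sugar, even when all the liquid stays in the tube, for reasons still unknown. Washing the soaked powder can leave almost no donor activity.

Keep your lignin dry until you can add buffer, cellulose and enzyme in one sitting. Use 10 mg/mL lignin, 2% w/v swollen cellulose and 25 mg enzyme per gram of cellulose, with a short, equal delay between wetting and enzyme in every tube. Retain both liquid and solids. Shake for 24 hours, adjusting the starting conditions of pH 5 and 50 °C to suit your bacterial enzyme.

Compare the oxidized peaks with no-enzyme and no-donor blanks and a 1 mM ascorbate reference, which will probably give more product.

This advice rests on narrow evidence, and other labs' results are mixed. Check it with replicate held and fresh mixtures given equal time with enzyme. Allow a hold only if the blank-corrected peak area ratio, held over fresh, is near or above one.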